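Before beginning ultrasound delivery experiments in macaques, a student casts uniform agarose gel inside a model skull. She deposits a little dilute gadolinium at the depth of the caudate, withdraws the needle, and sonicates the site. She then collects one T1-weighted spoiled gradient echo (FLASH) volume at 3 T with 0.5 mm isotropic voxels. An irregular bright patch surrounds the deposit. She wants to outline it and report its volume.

**Question 1. When can a bright patch on FLASH give a misleading outline, and does that apply here?**

The trouble arises in a living brain, where gadolinium is present both in leaky tissue and in the circulation. FLASH shows both as bright, so vessels can be counted as part of a barrier opening. MPRAGE has the further drawback that its strong tissue contrast can hide faint leakage. That setting calls for T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE, TR about 700 ms, TE about 6.4 ms), which suppresses moving blood.

Her sample, however, is uniform gel. It has no circulation and no gray or white matter, so the FLASH volume is suitable as it stands.

**Question 2. How should she obtain the volume?**

She should first measure the mean and standard deviation in plain gel at the mirrored position, checking that coil shading is similar there. Next, she should choose and record a threshold, such as that mean plus three standard deviations, and select the voxels above it around the deposit. She should then review the selection in three planes and remove artifacts beside air bubbles or the skull wall. Finally, she multiplies the voxel count by 0.125 mm³. No vessel mask is needed.

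**Question 3. What can she conclude from the result?**

She can report the volume of detectable enhancement at that threshold and scan time. The time matters because gadolinium continues to diffuse through gel. Concentration would require an additional measurement, such as T1 mapping.

Success in gel does not settle the sequence for her later animal work, where blood will be flowing. Evidence for T1-SPACE in that setting is limited and mixed, so she should try it alongside gradient echo in her first animals. For the present measurement, she can go ahead with FLASH.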